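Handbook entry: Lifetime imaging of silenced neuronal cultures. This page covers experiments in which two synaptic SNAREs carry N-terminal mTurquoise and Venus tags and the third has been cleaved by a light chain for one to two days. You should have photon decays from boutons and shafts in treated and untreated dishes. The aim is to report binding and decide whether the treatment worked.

Judge cleavage by shafts and staining. Boutons normally stay about 12–16% bound, because two SNAREs can associate without the third.

1. Fit two exponentials and, unless incomplete decay is modelled, scale each amplitude by 1 − exp(−T/τ), with pulse interval T and lifetime τ. The normalised fast amplitude gives the bound fraction.
2. Match acceptor expression near endogenous levels by immunostaining, because binding rises with it.
3. Calculate untreated bouton minus adjacent shaft, avoiding shafts with docked vesicles. This removes equilibrated post-fusion cis complexes, which silencing also clears.
4. Verify that subtraction with C-terminal syntaxin/VAMP2 probes, since they detect only cis complexes.
5. Expect silenced boutons near that difference, or several points higher for syntaxin/VAMP2. Never use them as a blank, because you would subtract real binding.
6. Confirm substrate loss, near-background shafts and negligible homotypic FRET, to exclude failed cleavage and crowding.

The hotspots probably represent binary complexes promoted by the active zone, but tethering may contribute. They do not measure release readiness. Establish the percentages for each preparation.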